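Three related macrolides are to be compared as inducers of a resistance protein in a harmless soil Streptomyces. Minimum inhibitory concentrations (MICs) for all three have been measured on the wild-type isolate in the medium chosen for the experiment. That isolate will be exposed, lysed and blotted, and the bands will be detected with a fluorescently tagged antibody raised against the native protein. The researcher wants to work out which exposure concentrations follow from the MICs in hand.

Set each exposure to a fraction f of that drug's wild-type MIC. To see why, note that an MIC reflects the protection supplied by the protein in living cells. If tagging the protein lowers the MIC by a factor L, the same exposure becomes f × L of the tagged strain's MIC. Because L can differ between analogues, tagged strains need comparing with parent and knockout on every drug. Here the label is on an antibody applied after lysis, so L = 1 throughout. Use the existing MICs, vary f, and record growth alongside the blots.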